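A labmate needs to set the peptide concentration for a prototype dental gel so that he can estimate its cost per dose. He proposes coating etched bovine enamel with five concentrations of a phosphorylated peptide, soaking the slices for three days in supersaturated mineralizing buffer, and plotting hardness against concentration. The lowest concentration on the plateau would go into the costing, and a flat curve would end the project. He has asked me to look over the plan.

He should build the curve from slices kept for six days at 37 °C in commercial artificial saliva, with the liquid replaced daily. Three days in buffer hides the ordering effect of two related peptides on bovine enamel, both of which work in saliva. His peptide might be affected too, in which case a flat curve could kill a viable gel, or a misleading plateau could set the wrong price.

I would coat for 12 hours with preassembled peptide and make 25 µM one of the five levels. He also needs zero-peptide and unmodified-peptide groups, sound and etched-only references, and preferably a coating already known to repair. Nanoindentation values will be scattered, so each level needs several slices. Cross-sectional electron micrographs should confirm that higher hardness comes with a compact, ordered layer. Calcium uptake is no substitute, because it can rise without repair.

The resulting dose is a laboratory estimate, as performance in the mouth is not established. For the provisional costing, he should use the lowest concentration that gives ordered layers and plateau hardness in saliva.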